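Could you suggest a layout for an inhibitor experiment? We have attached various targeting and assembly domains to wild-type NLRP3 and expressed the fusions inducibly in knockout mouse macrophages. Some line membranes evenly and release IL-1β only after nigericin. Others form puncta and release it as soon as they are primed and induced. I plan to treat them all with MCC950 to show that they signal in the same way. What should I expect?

Expect your two groups to differ. The trigger-dependent fusions should be inhibited, whereas the punctate, spontaneously active ones may stay near vehicle levels despite pretreatment. Clustering probably loosens the closed NACHT state that MCC950 stabilizes, so this drug alone could wrongly suggest that they bypass NACHT.

Give every line four additional titrations: oridonin at 0.5–2.5 µM, RRx-001 at 0.1–0.5 µM, CY-09 at 1.5–6 µM and G5 at 0.3–1.25 µM. Pretreat for 30 minutes, add LPS and inducer, and collect after roughly 11 hours, including a final nigericin pulse where required. Normalize within lines as 100 × treated/vehicle.

Use R258W and nigericin-treated wild type to demonstrate MCC950 activity, and retain only concentrations that leave a trimerized pyrin domain unaffected. Then mutate Walker A in each resistant fusion.

Sensitivity to the other drugs together with a need for ATP binding means NACHT is still doing the work. The absence of both suggests simple pyrin proximity. Few fusions have been characterized and the mechanism is inferred, so check each of yours.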